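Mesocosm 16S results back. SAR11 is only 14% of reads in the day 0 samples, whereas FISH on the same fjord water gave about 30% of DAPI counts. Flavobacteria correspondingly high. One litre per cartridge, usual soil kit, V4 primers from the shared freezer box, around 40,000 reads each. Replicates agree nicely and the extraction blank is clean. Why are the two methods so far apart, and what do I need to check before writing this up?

My first suspect is the primers. The original 806R has a mismatch to most SAR11 and undercounts them, which inflates everything else. Old stocks linger in shared boxes, and good replicates would not reveal this bias.

I would check these in order:

- Compare the primer order sheet with the published versions. You want the revised 806RB (Apprill) with 515F-Y (Parada). If yours are old or untraceable, reamplify a few day 0 extracts with fresh revised primers alongside the originals. A jump in SAR11 confirms the bias.
- Allow for 16S copy number. SAR11 has one copy and flavobacteria often have several. If the other cells average 2.5 copies, 30% of cells becomes about 15% of reads, so this alone could explain your gap.
- Remove chloroplast and mitochondrial reads before calculating percentages, as they can be abundant in fjord water.
- Check the FISH probe specificity and negative control, and confirm that both methods used the same size fraction.
- Consider losses through the cartridge. Roughly a tenth of coastal cells pass 0.22 µm, disproportionately small ones such as SAR11. FISH filters lose some too, so this is unlikely to explain a twofold gap alone. To check, collect fresh filtrate on 0.1 µm and sequence it.

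If the primers are responsible, resequence the whole set from existing DNA, because a single correction factor will not be reliable. If they are already the revised pair, the difference is unremarkable and you can write it up. Either way, state the primer versions and filter types, use reads for relative changes between treatments, and rely on FISH for SAR11 abundance.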